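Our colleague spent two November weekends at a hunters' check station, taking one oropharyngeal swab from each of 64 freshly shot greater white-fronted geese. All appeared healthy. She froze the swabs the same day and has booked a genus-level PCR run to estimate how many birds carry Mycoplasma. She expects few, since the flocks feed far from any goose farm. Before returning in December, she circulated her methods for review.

Switch to cloacal swabs in December, inserting each 1–2 cm and rotating it against the wall. Goose mycoplasmas favour the cloaca and reproductive tract, including in healthy wild birds. Most cloacal samples may be positive where throats yield almost nothing, so the November material could falsely confirm your expectation. Report the sites separately, and do not interpret negative throats as rare carriage. Because the supporting evidence is thin, swab some carcasses at both sites and compare the numbers detected only by each.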